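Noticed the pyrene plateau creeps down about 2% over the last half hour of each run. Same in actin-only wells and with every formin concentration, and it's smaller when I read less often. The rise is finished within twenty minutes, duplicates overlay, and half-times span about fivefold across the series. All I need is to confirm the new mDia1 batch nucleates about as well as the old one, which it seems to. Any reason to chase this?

No, I wouldn't chase it. A small decline that appears in every well and shrinks when you read less often is almost certainly mild photobleaching of the pyrene. At 2%, it is far too small to matter against a fivefold spread in half-times.

Take the plateau from a few minutes just after each curve levels off, using the same rule throughout, and skip any bleaching correction. Then plot half-time against mDia1 concentration for both batches. If the curves roughly overlay, you have your answer. A difference in apparent potency of 20 to 30% could easily come from measuring and diluting the protein.

If your old batch numbers come from another day, compare each set relative to its own actin-only control, since spontaneous nucleation varies with the actin prep and its age. Should that leave any doubt, run two or three concentrations of each batch on one plate with the same actin mix.

For future runs, you can stop about ten minutes after the slowest well plateaus, or use fewer flashes per read if you want flatter traces for a figure. Keep a few aliquots of this batch at −80 °C as the reference for the next one, and go ahead and use it.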